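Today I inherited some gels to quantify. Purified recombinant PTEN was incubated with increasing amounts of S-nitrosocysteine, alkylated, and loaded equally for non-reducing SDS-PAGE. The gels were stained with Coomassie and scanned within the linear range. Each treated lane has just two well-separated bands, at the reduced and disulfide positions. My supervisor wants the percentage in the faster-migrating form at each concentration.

I'll use the ordinary within-lane calculation, 100 × oxidized/(oxidized + reduced), after subtracting background. That ratio can mislead after S-nitrosocysteine when an antibody recognizes oxidized PTEN poorly and part of the protein drops out of the count. These bands were detected with Coomassie, which needs no epitope and should stain both forms about equally. Their sum is therefore a sound denominator, and it corrects for small loading differences too. I'll box both bands consistently and plot the percentage in the faster form against concentration.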